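The mouse line TgHoxa3-Cre is used to delete genes throughout two segments of the embryonic hindbrain. It actually misses the rear of one, so neurons born there stay intact and mutants look misleadingly mild. Any tool that spares some of its targets can understate what a gene does.

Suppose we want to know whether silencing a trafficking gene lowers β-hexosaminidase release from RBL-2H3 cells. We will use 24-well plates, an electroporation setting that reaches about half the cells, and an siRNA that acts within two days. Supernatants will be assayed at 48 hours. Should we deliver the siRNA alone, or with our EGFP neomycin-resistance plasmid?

Delivery is partial here too, and spared cells preserve normal function. Cells without siRNA correspond to the intact neurons: their secretion could make a necessary gene seem minor.

Mouse geneticists can change lines, whereas we can remove the missed cells, provided we include the plasmid. One day of G418 can enrich plasmid carriers from roughly half to almost 90%, far sooner than stable selection would suggest.

1. Co-electroporate siRNA and plasmid, using at least twice the usual cells. Treat the control siRNA identically throughout.
2. Allow 24 hours in drug-free complete medium.
3. Add 0.6 mg/ml G418 for the next 24 hours.
4. Wash off dead cells and confirm knockdown in a sample.
5. Sensitize and assay equal numbers of viable survivors.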